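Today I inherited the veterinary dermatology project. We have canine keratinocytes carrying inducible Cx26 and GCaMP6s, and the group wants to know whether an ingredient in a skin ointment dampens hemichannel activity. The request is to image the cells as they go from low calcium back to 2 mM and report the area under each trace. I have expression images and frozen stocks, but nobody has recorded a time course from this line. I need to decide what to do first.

I must choose the preincubation calcium by looking at the responses it permits. I will hold separate cultures at 20, 60 and 120 µM for 15 minutes at room temperature, each with or without 100 µM flufenamic acid, then film ten minutes at 2 mM.

I am looking for a slow swell, peaking a couple of minutes after the initial spike. Where keratinocytes produce it, it carries most of the area, and dropping from 60 to 20 µM can erase it. Simply stripping out calcium to open more channels could therefore hide a real effect of the ingredient. Perhaps deprivation disables an intracellular amplifier, though that is conjecture, and I cannot assume dog cells have the swell at all.

Every run will end with about 0.4 µM ionomycin to check for saturation. My score will be mean F − F0, with F0 the baseline, divided by the ionomycin rise and integrated over those ten minutes. The concentration that best distinguishes blocked cultures from unblocked ones goes into the ointment experiment.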